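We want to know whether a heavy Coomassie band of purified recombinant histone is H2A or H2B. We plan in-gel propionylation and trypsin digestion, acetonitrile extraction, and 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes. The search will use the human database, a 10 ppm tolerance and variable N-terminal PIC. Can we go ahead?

Best answer: You are applying a recipe for clean solutions to an extract, where conversion may be partial. That does harm when the answer rests on faint signals, which can vanish once divided between two forms.

Gel-extracted peptides are indeed under-labeled by this recipe, possibly through loss of PIC to carryover. Someone seeking rare modifications should use 3 µl of fresh 5% PIC per 10 µl, for 90 minutes at 37 °C.

You, though, only need to identify an abundant protein. Your search accepts both forms of each peptide, both identify the same protein, and a missing label cannot make H2A look like H2B. Run it as written, and identify the band from its unique peptides.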